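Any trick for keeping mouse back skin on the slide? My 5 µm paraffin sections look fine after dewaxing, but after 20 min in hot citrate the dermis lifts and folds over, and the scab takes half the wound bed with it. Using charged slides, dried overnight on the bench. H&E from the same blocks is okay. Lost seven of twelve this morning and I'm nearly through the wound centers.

Bake the slides and turn down the retrieval temperature. Bench drying often won't hold dermal collagen through hot citrate, and your good H&E suggests the blocks are fine.

1. Drain sections upright, dry overnight at 37°C, then bake for one to two hours at 60°C. You can also bake any already cut slides that are still in wax.
2. Retrieve in citrate at 80°C for an hour, or 60°C overnight. Let the slides cool in the buffer, then wash without rocking or squirting the tissue.
3. For new sections, use a stronger adhesive slide such as Superfrost Plus Gold or TOMO. Float them on plain distilled water until fully flat, since bath additives interfere with the coating.
4. Soak the block face on wet ice for ten minutes before cutting, so the scab cracks less. Don't pick it off, as the new epidermis may come too.

Before risking another wound center, compare both retrieval conditions on spare edge sections, checking staining as well as adhesion. If they still lift, try proteinase K at 10 to 20 µg/mL for ten minutes instead of heat, provided your antigen tolerates it.

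When you return to the centers, collect every section in one sitting, because refacing costs tissue each time.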